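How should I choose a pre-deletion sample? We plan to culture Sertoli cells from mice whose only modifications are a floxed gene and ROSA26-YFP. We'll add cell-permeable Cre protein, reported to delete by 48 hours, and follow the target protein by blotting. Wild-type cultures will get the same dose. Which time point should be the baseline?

Best answer: Treatment stress could alter protein levels, but your treated wild-type cultures cover that.

Picking a baseline near a reported deletion time can be risky, since recombinase may act unseen long beforehand. AMH-Cre, cited at E14–15, can label essentially all Sertoli cells by E12.5 and remove a target protein about a day later. Labs' results are mixed, so its users should check, sampling before E12.5.

That trouble requires Cre to be present before the baseline is taken. Your mice have no Cre gene, and the cells meet the enzyme only when you pipette it in.

Take the usual time-zero sample, immediately before adding Cre. Then harvest daily and compare each blot lane with that sample.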